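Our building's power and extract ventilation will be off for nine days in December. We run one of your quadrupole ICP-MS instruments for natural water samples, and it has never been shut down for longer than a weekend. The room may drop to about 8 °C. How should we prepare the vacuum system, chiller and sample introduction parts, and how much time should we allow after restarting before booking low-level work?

Plan a full, controlled shutdown, and book low-level work for the third day after restarting. Nine days at 8 °C is normally harmless, provided you avoid condensation and freezing. Your model's manual takes precedence on venting and storage limits.

While power and extraction are still running:

- Save a performance report for comparison. Rinse with 2% nitric acid, then ultrapure water, for ten minutes each.
- Extinguish the plasma, allow the cooldown, drain the spray chamber and release the pump tubing. Store the torch, nebuliser and cones clean and dry.
- Remove acids, samples and waste, since fumes will corrode the instrument without extraction.
- Shut down the vacuum through the software, and let the turbopump stop before switching off and closing the gases. Change the backing pump oil if due.
- Switch off the chiller and leave it filled, unless freezing is possible. Isolate everything against power surges.

Afterwards, let the room hold normal temperature for several hours, ideally overnight. Restore extraction, gases and cooling, check for leaks, and pump down overnight. Purge the cell gas lines, run the plasma for an hour, tune, and check blanks and a reference water.

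High backgrounds usually clear with another day of pumping and rinsing. Call service if the vacuum stalls or the turbopump fails to reach speed.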